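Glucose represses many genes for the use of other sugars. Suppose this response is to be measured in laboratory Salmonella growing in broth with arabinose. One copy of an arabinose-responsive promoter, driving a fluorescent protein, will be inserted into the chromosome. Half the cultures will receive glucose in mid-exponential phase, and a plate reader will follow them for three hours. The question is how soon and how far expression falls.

A stable fluorescent protein lingers after repression, so this experiment benefits from a degradation tag. The natural choices are AAV and LVA, which give rapid turnover and usable brightness on plasmids. In at least one Salmonella strain, however, both leave a single-copy reporter with no detectable plate reader signal, however strong the promoter may seem. Such a culture would look repressed before any glucose was added.

Begin instead with the slower ASV tag on mNeonGreen. Expect to keep a little over half the untagged brightness, with a half-life of about an hour. The protein matters, since eGFP, mCerulean and mScarlet-I with ASV need around three hours to lose very roughly half their signal.

The loss is known for rich medium and may not extend to every promoter or locus. Results also differ between laboratories, so test the constructs first.

1. Insert untagged, ASV and AAV versions of mNeonGreen at the intended site, behind the same promoter.
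2. Grow three independent cultures of each with arabinose, alongside the nonfluorescent parent.
3. Confirm that the untagged strain reads clearly above the parent. If it does not, fix expression or detection before judging the tags.
4. Stop translation with 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, using strains that are not resistant to them. Record fluorescence and OD600 every 10 minutes for three hours.
5. Subtract background, normalize to OD600, and divide each tagged value by the untagged value. This ratio allows for protein that continues to brighten. The time it takes to halve estimates the half-life.
6. If AAV is clearly visible, take the tag whose decay suits the experiment. If AAV is dark, take ASV, provided it is visible and fast enough. If neither serves, move the reporter to a plasmid.

Then add glucose to fresh cultures of the chosen strain, and compare them with untreated cultures, allowing for reporter decay and dilution by growth. For a three-hour experiment, build mNeonGreen-ASV first.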